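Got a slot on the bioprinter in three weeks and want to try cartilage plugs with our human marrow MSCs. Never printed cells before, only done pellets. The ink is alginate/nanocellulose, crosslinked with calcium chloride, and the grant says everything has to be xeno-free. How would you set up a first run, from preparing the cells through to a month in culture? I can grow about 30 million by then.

I'd print simple discs, 5 mm across and 1.5 mm thick, at 10 million cells/mL. Two mL takes 20 million cells and gives roughly 40 plugs after losses. Practice without cells beforehand.

Expand in 5% human platelet lysate, harvesting by passage 4 with TrypLE. Choose a lysate that needs no heparin, which is usually porcine. Resuspend the cells in 200 µL of calcium-free saline and fold into 1.8 mL of ink, avoiding bubbles. Print at room temperature through a 22G conical nozzle at the lowest pressure that flows steadily, often 10 to 20 kPa. Crosslink in 100 mM calcium chloride for five minutes, then rinse in DMEM, since PBS weakens alginate.

Give each plug 1 mL of high glucose DMEM with recombinant ITS, 1.25 mg/mL human albumin, pyruvate, 40 µg/mL proline, 50 µg/mL ascorbate-2-phosphate, 100 nM dexamethasone and 10 ng/mL animal-free TGF-β3, changed three times weekly. Your pellet recipe may use ITS+, which contains bovine albumin.

Run live/dead on days 1 and 7, then collagen II staining and GAG per DNA on days 14 and 28. Use DMMB at pH 1.5 with cell-free blanks, because alginate binds the dye.

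Include pellets and hand-cast plugs. If only printed plugs fail, widen the nozzle. If only pellets make cartilage, try 20 million cells/mL.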